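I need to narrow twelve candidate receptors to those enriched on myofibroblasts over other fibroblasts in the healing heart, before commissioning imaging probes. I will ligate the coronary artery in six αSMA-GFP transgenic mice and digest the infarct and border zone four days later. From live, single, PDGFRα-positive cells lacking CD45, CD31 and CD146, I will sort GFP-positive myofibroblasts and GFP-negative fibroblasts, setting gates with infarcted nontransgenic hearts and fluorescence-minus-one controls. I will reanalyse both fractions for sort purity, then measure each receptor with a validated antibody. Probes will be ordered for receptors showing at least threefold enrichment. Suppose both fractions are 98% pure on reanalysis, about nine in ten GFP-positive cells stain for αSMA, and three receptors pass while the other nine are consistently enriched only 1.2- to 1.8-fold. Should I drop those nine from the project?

The 98% purity tells me that the sorter separated green cells from nongreen cells. The αSMA staining adds that the green cells are mostly myofibroblasts. Neither tells me what the GFP-negative cells are, and they form the denominator of every ratio. My lineage exclusions make smooth muscle cells, pericytes and leukocytes unlikely explanations, and the gating controls deal with infarct autofluorescence, but none of these tests whether the reporter misses myofibroblasts.

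Four days after ligation, it could miss many. Injury switches on αSMA, but it also drives rapid fibroblast division, which dilutes GFP while the protein is still accumulating and maturing. A transgene may also be silent in some cells that express the endogenous gene. Because I am sampling only infarct and border zone, where activation is widespread, even modest reporter insensitivity could make myofibroblasts a large part of a small negative fraction.

What would that do to my ratios? If myofibroblasts make up 90% of the positive fraction and half of the negative fraction, a receptor truly enriched tenfold gives signals of 9.1 and 5.5, or about 1.7-fold. That falls among my nine failures, and it would reproduce consistently across mice because the bias is systematic.

The three passing receptors offer some reassurance. If the missed myofibroblasts resemble the green ones, a threefold ratio is possible only when they make up no more than about 30% of the negative fraction. Even near that limit, though, an observed 1.8 could represent a true value just above three. The limit also fails if those three receptors mark mature, brightly fluorescent cells while the others appear earlier in activation. Some of the nine probably are poorly selective, but I cannot yet say which.

I will proceed with the three and keep the nine pending one further measurement. I will stain both fractions for intracellular αSMA alongside the receptors and recalculate enrichment between αSMA-positive and αSMA-negative fibroblasts. Any receptor that still falls below threefold can then be dropped.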